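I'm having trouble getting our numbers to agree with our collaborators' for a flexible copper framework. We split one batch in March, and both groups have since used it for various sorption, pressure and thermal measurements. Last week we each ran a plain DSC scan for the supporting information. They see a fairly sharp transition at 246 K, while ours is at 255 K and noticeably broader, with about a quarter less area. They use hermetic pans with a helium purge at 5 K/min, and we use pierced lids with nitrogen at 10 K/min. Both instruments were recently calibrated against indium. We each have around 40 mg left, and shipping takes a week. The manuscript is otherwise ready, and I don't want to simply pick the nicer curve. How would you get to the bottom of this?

I suspect the samples have diverged since March through retained guests or pressure damage. Scan rate alone shouldn't remove a quarter of the area, though your pierced lids could admit moisture or nitrogen.

- Have both labs reactivate 5 mg identically, record the mass loss, and seal it hermetically under the same dry gas.
- Run three cycles at 5 K/min with the same purge, comparing heating onsets using one baseline method.
- Check both instruments with a cold standard, such as decane (243.5 K), since indium says little about this range.

If the difference survives, compare TGA, powder patterns and sample histories, and swap 10 mg each way to see whether it follows the sample or the instrument. If either portion spent hours under gas near a kilobar, check its pattern for a dense, inactive phase, which could lower the area even after reactivation. Report the matched result, or both curves with their histories if they still differ.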